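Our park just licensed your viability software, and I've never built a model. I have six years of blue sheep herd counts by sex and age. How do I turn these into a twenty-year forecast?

Start with a simple female-only model of lambs, yearlings and adults, using your latest count as the starting population.

Yearlings of both sexes often get counted as ewes, so unless ages are reliably known, calculate R = lambs / (ewes + all yearlings), pooling years. Model female lambs as 0.5 × R × (adult females + 2 × yearling females), all at the same census. Yearlings needn't breed: this rebuilds the denominator, assuming equal numbers of each yearling sex.

Estimate lamb survival as yearlings divided by the previous year's lambs; implausibly low values suggest misclassified yearlings. Approximate older survival as adult females divided by the previous year's adult plus yearling females. Expect around 0.85 to 0.95; values above 1 suggest counting error or immigration.

Enter these with annual variation, carrying capacity and an occasional severe winter, then run 1,000 simulations for twenty years. Check that starting from your first count roughly reproduces the other five.

Report the range, and rerun with adult survival five points lower, since it matters most. If age classifications are too unreliable to estimate survival, project the trend in total counts instead.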